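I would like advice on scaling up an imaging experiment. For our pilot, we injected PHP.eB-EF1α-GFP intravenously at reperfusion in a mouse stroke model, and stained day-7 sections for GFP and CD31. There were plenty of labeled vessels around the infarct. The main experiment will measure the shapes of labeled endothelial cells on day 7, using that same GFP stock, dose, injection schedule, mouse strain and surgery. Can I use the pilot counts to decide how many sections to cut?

Yes, use those counts. A GFP pilot can mislead when it stands in for a vector with a different cargo, or when healthy animals stand in for injured ones, because cargo and injury can each change which cells are labeled. Your main experiment uses the very vector you piloted, in the same model and on the same day. You have already measured the labeling you need.

For each pilot mouse, count the GFP-positive, CD31-positive cells per section that are clear enough to outline. Keep the core and peri-infarct regions separate, since their yields may differ. Divide the number of cells you want per mouse in each region by the usable cells per section, and round up. Work from the lower end of your pilot yields so that a weakly labeled brain still provides enough.

Space the sections so that no cell is measured twice, and cut some spares for folds and tears. Keep the CD31 stain to confirm identity, treat each mouse as the replicate, and go ahead with the main cohort.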